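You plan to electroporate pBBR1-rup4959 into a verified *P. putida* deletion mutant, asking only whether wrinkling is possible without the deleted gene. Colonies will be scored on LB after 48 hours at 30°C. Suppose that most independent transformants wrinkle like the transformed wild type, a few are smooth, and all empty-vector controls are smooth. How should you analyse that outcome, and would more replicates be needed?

Model answer: The phenotype relies on a gene that selection does not test, so some resistant clones could carry inactive copies. Indeed, electroporation reportedly rearranges this plasmid. A claim that the deletion prevents wrinkling would therefore call for delivery by mating, plasmid verification, curing and reintroduction.

However, that error misleads only when the conclusion rests on smooth colonies. This conclusion rests on wrinkled ones. Damage to the plasmid cannot restore the deleted gene, so each wrinkled transformant shows that wrinkling can occur without it, whatever explains the smooth minority.

The electroporated clones are sufficient, and no further replicates are needed. Present the independent wrinkled clones beside both controls, note the smooth ones without assigning a cause, and conclude that the gene is dispensable for wrinkling under these conditions.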